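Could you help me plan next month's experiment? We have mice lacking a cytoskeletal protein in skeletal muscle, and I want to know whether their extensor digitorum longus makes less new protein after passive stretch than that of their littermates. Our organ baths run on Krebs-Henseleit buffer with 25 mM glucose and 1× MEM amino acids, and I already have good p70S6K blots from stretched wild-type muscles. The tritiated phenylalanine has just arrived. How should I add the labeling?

Adding tracer to your present bath could tell you that neither genotype responds, even if they really differ. In that buffer, stretch can activate mTOR without detectably raising synthesis, so your blots cannot vouch for it. Switch to high-glucose DMEM (25 mM glucose), which supports both responses. The ingredient responsible is unknown, so don't count on a single supplement.

1. Pilot the procedure below in wild-type muscles. The evidence on media comes from one laboratory, so confirm that incorporation itself rises. Use the effect and its variance to plan animal numbers.
2. Mount muscles at optimal length, about 13.5 mN passive tension, in DMEM at 37 °C under 95% O₂/5% CO₂. Preincubate for 30 minutes and renew the medium every 30 minutes.
3. Stretch one muscle per mouse intermittently by 15% for 90 minutes, leaving its partner at optimal length.
4. For the last 30 minutes, use DMEM with 10 µCi/mL ³H-phenylalanine and 2.7 mM total phenylalanine, counting the 0.4 mM already present. Save an aliquot.
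5. Rinse three times in ice-cold PBS, homogenize in 10% trichloroacetic acid, and wash the pellet at least five times. Dissolve it in 0.15 M NaOH for one hour at 55 °C.
6. Calculate synthesis as A/(B × t), where A is cpm per mg protein, B is medium cpm per nmol phenylalanine, and t is 0.5 hours. Compare the stretch effect between genotypes.
7. Redo your blots on parallel muscles in DMEM. Probe p70S6K Thr389 and 4E-BP1 Ser64, confirm that 150 nM rapamycin abolishes their responses, and report total 4E-BP1 separately.

If the pilot gives you phosphorylation without extra incorporation, look at the medium before committing more mice.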